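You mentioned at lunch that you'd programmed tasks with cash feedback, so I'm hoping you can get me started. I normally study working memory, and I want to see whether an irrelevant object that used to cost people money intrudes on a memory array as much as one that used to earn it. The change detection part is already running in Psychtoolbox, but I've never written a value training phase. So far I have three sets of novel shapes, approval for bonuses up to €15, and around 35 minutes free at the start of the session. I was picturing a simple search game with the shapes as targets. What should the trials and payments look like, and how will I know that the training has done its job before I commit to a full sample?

A search game will work, provided finding the loss shape costs money. Charging more for misses rewards attending to it.

1. Start people at €10. Correct responses to gain shapes add 10 cents on 80% of trials and subtract 10 otherwise. Reverse that for loss shapes. Neutral shapes, errors and timeouts pay nothing. Add €4 for finishing, capping the total at €15.

2. Counterbalance your sets across gain, loss and neutral, ideally with only one or two shapes each. To equalize learning opportunities, always present the set with the fewest correct responses, breaking ties randomly.

3. Show 500 ms of fixation, then one target among five filler shapes for up to 1,200 ms. Have people report the orientation of a line inside it, then give 1,000 ms of feedback and a 500 ms blank.

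4. Run 24 practice trials and six blocks of 60, about 25 minutes with breaks.

5. Pilot eight to ten people, ending with pairwise choices and ratings. I'd want most choosing gain over neutral and neutral over loss at least 80% of the time. Repeat the choices after change detection to check that the learning lasts. Search speed alone is a weak check.

People largely keep responding to loss colors, but shapes may differ, so check for withholding: inspect timeouts by set and ask why they won or lost.

If learning is poor, tell people the pairings, though that invites withholding. A choice game also teaches value, but people stop picking loss shapes, which makes experience with the sets unequal.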